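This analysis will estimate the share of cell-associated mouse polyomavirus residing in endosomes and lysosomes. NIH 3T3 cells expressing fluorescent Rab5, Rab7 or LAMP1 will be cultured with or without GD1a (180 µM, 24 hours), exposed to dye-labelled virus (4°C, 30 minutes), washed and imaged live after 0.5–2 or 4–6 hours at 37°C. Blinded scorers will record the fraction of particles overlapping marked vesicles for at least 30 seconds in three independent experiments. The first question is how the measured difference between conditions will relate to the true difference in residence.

A particle inside a marked vesicle travels with it, whereas an unrelated particle usually drifts apart, so the 30-second rule removes most chance overlap. Both conditions share the same markers, optics and blinded scoring, and expressing counts as fractions allows for any extra binding after GD1a treatment.

If the added lipid shrank the vesicles, could overlap fall without a change in sorting? A resident particle would still coincide with its vesicle, because even a very small endosome appears as a spot roughly 250 nm wide. Vesicles would have to become too faint to detect in large numbers. There is little reason to expect that, particularly as lipid loading tends, if anything, to enlarge late endosomes and lysosomes.

Conditions will therefore be compared directly for each marker and time window, with the three experiments as replicates. The measured difference should follow the true difference in residence in both direction and approximate size, and lower overlap will be read as a smaller share of virus in that compartment.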